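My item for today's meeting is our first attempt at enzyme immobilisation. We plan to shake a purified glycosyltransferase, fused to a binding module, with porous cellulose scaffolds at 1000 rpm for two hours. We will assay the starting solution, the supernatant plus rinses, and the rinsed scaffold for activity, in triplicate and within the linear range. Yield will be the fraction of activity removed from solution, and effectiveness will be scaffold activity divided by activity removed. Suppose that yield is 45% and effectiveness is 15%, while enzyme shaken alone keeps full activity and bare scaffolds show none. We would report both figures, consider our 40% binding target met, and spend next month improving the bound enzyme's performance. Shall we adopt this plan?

Your two figures share one assumption, so let me start with the bookkeeping. Of 100 units offered, 55 remain in solution and about 7 appear on the scaffold. The other 38 are missing. Your plan treats them as bound enzyme working poorly, but enzyme inactivated without ever binding would give exactly the same numbers.

Loosely held enzyme lost during washing cannot explain the gap, because you count the rinses. Background from cellulose is excluded by the bare scaffolds, and assay saturation by working in the linear range. Slow diffusion through pores or poor orientation could certainly explain it, and either would justify your month of work.

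Could the shaking destroy the enzyme? Your control seems to say no, but it leaves out the scaffold. A porous solid tossed about at 1000 rpm can strike the walls, entrain air and continually renew the interfaces at which proteins unfold. Enzyme that survives in a smoothly swirling liquid may not survive that, and the bare scaffold control cannot reveal such damage. This is only a risk, but nothing you measure excludes it. At the extreme, you could have 7% binding with fully effective enzyme, and would spend a month improving the part that already works.

What separates these readings is how much enzyme protein is on the scaffold. Yours predicts about 45% of the input, whereas inactivation in solution predicts much less. Protein loss from the supernatant alone would be ambiguous, since aggregates can settle or stick to the tube. Some could lodge in the scaffold too, so a high loading would establish retention without proving that the module caused it.

I am confident that the activity figures alone cannot establish your binding target, so I would not adopt the plan yet. Move the rinsed scaffolds to fresh tubes, extract them in hot SDS, and quantify the enzyme on a gel beside the input and the supernatant plus rinses. If at least 40% is on the scaffold, proceed. If much less is there, spend next month on gentler, more efficient loading.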